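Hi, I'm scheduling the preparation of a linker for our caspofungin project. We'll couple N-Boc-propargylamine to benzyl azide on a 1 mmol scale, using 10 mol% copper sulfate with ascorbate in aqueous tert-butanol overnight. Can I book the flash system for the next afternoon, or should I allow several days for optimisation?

A protected amine with catalytic copper does recall a trap, in which an abundant substrate captures the scarce metal. Caspofungin can fail to click even after Boc protection, probably because its clustered hydroxyls and amides retain copper. Labs disagree on this, so when you reach the peptide itself, start with 2,2′-bipyridine and check conversion.

Trapping needs a metal-binding site, though, and the peptide isn't in this flask. Your alkyne carries one weakly coordinating carbamate, and benzyl azide offers no chelating pocket. Simple partners like these couple routinely under your conditions.

Book the next afternoon. Run the reaction as written, without added ligand, take your usual TLC in the morning, and then extract and purify.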